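When modest activity yields maximal output, inhibition goes unseen. For example, defective viral genomes cut the packaging of a reporter into virus-like particles, yet recipient cells stocked with extra replication proteins can light up normally. The surplus probably removes competition. Any assay with enough slack can similarly make an effective inhibitor look useless.

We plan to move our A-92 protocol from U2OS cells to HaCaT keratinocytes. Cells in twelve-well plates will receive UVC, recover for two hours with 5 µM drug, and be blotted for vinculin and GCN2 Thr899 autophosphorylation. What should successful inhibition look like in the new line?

Success is again being judged by an output that may need little input. A-92 replaces the defective genome, and Thr899 the light, although the mechanisms differ. If leftover activity maintains the band, success could resemble failure and prompt overdosing.

In U2OS cells, A-92 can block eIF2α phosphorylation while largely sparing Thr899. Other labs report varying results, and in keratinocytes it is only a suspicion, so check against the substrate:

1. Prepare vehicle and a twofold series from 1.25 to 20 µM, with and without UVC.
2. Measure phospho-Ser51 relative to total eIF2α, alongside Thr899.
3. Adopt the lowest dose that suppresses the induced Ser51 rise without elevating it in unirradiated wells, even if Thr899 persists.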